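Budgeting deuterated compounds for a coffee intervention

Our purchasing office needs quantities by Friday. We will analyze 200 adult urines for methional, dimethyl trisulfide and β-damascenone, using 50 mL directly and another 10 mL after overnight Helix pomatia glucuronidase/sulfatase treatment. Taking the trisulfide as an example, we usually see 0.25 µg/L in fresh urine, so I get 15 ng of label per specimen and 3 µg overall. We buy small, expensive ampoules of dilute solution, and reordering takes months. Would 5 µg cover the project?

Accepted answer: You would probably run out. You have counted all 60 mL at the fresh concentration, but the enzyme step tends to multiply dimethyl trisulfide by around fifteen, although nothing about the molecule suggests conjugation.

Cost the two aliquots as separate mixtures:

- The direct aliquot takes 0.25 ng/mL × 50 mL = 12.5 ng.
- The treated aliquot takes 0.25 ng/mL × 10 mL × 15 = 37.5 ng.

That makes 50 ng per specimen, or 10 µg before calibrators, handling losses and repeats. Your planned 2.5 ng in the treated aliquot would leave about fifteen times more analyte than label, well outside a 1:5 to 5:1 curve.

Redo the other two orders the same way, allowing about tenfold for methional and thirtyfold for damascenone.

These allowances are provisional, and coffee intake could shift them. Before Friday, try treating a handful of individual urines (pH 5, 37 °C, 15 hours), spike afterward, and see what amount gives 1:1. Then add a generous reserve, since differences between people will force some reruns.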